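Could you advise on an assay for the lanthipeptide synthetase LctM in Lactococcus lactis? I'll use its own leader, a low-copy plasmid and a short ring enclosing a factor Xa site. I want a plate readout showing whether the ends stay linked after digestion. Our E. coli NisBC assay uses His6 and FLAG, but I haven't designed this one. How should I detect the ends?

Any handles you choose will sit beside the place where the enzyme works, and added bulk or charge there can hinder native contacts. In Toxoplasma, for example, a heavily tagged kinase can support movement poorly before anyone deliberately depletes it, probably because the tag is so large. Your peptide could likewise be handicapped from the outset, making LctM seem inactive.

Choose tags afresh for each synthetase, since they belong to its substrate. ProcM can fail on a FLAG reporter that suits NisBC, probably because of charge, and the more neutral HA can rescue it. For LctM this is only a suspicion. Compare HA/His6 with FLAG/His6, each with and without enzyme, and keep whichever gives clear enzyme-dependent resistance.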